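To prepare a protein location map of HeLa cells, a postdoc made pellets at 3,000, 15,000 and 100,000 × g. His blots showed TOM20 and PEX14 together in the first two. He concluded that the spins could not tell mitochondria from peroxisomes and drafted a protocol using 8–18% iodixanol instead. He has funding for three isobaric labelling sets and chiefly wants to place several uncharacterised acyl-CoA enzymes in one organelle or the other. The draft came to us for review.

Calling these organelles inseparable would confuse impure fractions with identical profiles. A map needs only a reproducible difference in how each organelle is shared among fractions, which three coarse cuts can conceal.

Pelleting rate scales as diameter² × (particle density − medium density). Mitochondria extend to larger sizes than peroxisomes, which probably explains why closely spaced spins can distinguish them clearly. An equilibrium gradient sorts by density, and 8–18% iodixanol may leave this pair close. It can give better overall resolution, but takes roughly four times the cells and three times as long. We recommend the following.

1. Choose differential centrifugation for this pair. Add a chromatin preparation only if chromatin must be distinguished from other nuclear proteins.
2. Use a ball-bearing homogeniser and isotonic, detergent-free sucrose, then remove unbroken cells at 200 × g.
3. Collect nine pellets at rising force, ending near 120,000 × g, and retain the supernatant. This is the most important change.
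4. Label each replicate's ten fractions in one multiplex, and scale every protein's profile to sum to one.
5. Examine later principal components before declaring any overlap.
6. Using full profiles, divide the mean Euclidean distance between two marker sets by the mean distance within each set in turn. Ratios near one mean poor separation. Watch peroxisome/endoplasmic reticulum (ER), ER/plasma membrane and lysosome/mitochondrion. Include endosomal markers, which can track peroxisomes.
7. Merge unresolved classes, classify, and check cross-validated marker F1 scores. Expect confident single locations for perhaps 35–40% of proteins.

The advantage over the gradient rests on limited evidence, and experience elsewhere is mixed. In mouse liver, pelleting followed by denser iodixanol separates the pair well, with peroxisomes banding denser. He should confirm marker profiles in a HeLa pilot before spending his labels.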